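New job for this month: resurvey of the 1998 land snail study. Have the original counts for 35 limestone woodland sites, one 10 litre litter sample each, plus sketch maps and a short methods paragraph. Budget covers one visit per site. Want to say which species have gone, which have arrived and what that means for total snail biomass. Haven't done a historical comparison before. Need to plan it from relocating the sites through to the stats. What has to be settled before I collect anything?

Settle detection first, because one sample misses species in either year.

1. Match the 1998 season, litter selection, sieve mesh and treatment of juveniles and empty shells. Ask the author for notes and vouchers.
2. Relocate sites using the sketches and old aerial photographs, recording your confidence. Keep felled sites.
3. Take three separate 10 litre samples per visit, one designated for direct comparison and all for estimating detection. If sorting time is tight, replicate at 12 sites.
4. Arrange permissions and reconcile species names.
5. Apply the same shell size based mass per species to both years, then partition biomass change into lost, gained and persisting species, bootstrapping by site.
6. Since 1998 lacks replicates, randomly halve each sample's individuals in both years. Partition between halves to estimate noise, then between years using those halves. Snails clump, so this may understate noise.
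7. Also compare whole-sample turnover with that between same-day samples, and report unconfirmed losses as "not refound".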